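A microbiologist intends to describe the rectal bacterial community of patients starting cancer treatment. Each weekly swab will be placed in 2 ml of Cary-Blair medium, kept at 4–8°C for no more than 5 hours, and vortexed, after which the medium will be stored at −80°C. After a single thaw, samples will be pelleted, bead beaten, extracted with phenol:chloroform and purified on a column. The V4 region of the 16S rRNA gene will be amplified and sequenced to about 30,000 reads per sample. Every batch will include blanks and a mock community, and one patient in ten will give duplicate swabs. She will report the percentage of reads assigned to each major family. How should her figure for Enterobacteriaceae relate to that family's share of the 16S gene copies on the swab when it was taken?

The first place the proportion could shift is in the transport tube. Enterobacteriaceae tolerate oxygen and can overgrow in warm specimens, but even doubling their share would take about a full round of division. Five hours at 4–8°C in nutrient-poor Cary-Blair allows essentially none. Some anaerobes will die, but their DNA still counts. Vortexing leaves some material on the swab, though there is little reason for that loss to single out this family.

Next come freezing, thawing and pelleting, where any DNA released from cells could leave with the supernatant. Gram-negative cells are more vulnerable to freezing without cryoprotectant, so this deserves thought. However, halving the family's figure would require roughly half its genomes to escape while the others stayed put. A single thaw can kill cells and make membranes leaky, but the chromosome generally remains within the cell wall and still pellets. I would expect a modest loss, which you could check by comparing pellet and supernatant by qPCR in a few samples. A mock community added only at extraction would not test this.

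The pellet then goes through extraction and PCR. Bead beating opens the tough Gram-positive cells whose omission would inflate Enterobacteriaceae. Phenol:chloroform and the column should remove most inhibitors from the medium, and residual agar would mainly reduce overall yield. Standard V4 primers match this family well, and your mock and blanks should reveal substantial bias or contamination. Its roughly seven 16S copies per genome need no correction, because you are asking about gene copies.

Her figure should therefore approximate the family's share of 16S copies on the swab at collection, within ordinary extraction and PCR bias, with no substantial inflation from transport. At 30,000 reads, a 1% share gives about 300 reads, so counting error matters only when the family is very rare. She can proceed as planned and report it as relative 16S abundance.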